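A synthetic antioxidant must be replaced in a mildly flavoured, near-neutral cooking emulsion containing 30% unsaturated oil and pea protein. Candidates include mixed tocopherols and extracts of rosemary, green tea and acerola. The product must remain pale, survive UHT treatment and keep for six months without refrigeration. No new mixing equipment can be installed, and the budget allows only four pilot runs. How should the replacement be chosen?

My first choice would be a deodorised, decolourised, oil-soluble rosemary extract. It tolerates heat reasonably well, adds little colour, and in liquid form stirs into the oil with existing equipment.

Mixed tocopherols are the runner-up, but add little if the oil is already rich in them. Green tea tends to brown at neutral pH, binds protein and darkens with the iron in pea protein. Acerola's ascorbate degrades during heating and storage, and can cause browning or promote oxidation with iron.

Screen at the bench first, heating small batches in pressure-rated tubes and storing them for two to four weeks at 40 °C. Reject anything that discolours, tastes herbal or destabilises the emulsion. Unless that changes the order, use the pilot runs as follows:

- Run the current synthetic antioxidant as the benchmark.
- Run rosemary at about 100 mg of carnosic acid plus carnosol per kg of oil, after checking the permitted use, limit and labelling in your market.
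- Run the same rosemary dose with 200 to 300 mg of gamma- and delta-rich tocopherols per kg of oil.
- Keep the last run to confirm the winner or adjust its dose.

Use the same oil and protein lots and the real pack throughout. Store at 20 to 25 °C and at 35 °C, sampling after UHT and at one, two, three and six months. Follow peroxide value, hexanal, colour and droplet size, and taste the product cooked as well as cold. Pea protein brings its own hexanal, so compare increases from the starting value.

Set pass limits beforehand and choose the cheapest option that matches the benchmark. Warm storage gives an early warning, but only the full ambient test confirms six months.

If neither version holds up, try a high-oleic oil or a lower-iron protein. Nitrogen flushing and a good oxygen and light barrier can matter as much as the antioxidant. If the synthetic being replaced is EDTA, make those changes from the start, because rosemary and tocopherols will not replace its metal binding.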